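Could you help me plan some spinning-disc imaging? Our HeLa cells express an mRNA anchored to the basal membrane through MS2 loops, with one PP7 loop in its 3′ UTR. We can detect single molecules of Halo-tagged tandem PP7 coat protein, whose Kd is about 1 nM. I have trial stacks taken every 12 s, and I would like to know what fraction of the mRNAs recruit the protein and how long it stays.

Your 12 s interval is probably longer than a whole binding event. Despite its affinity, this protein can leave a single loop after three or four seconds in cells, and the loop then refills. Your stacks would miss most visits and join unrelated ones, whichever microscope you use.

Switch to one plane and record two kinds of movie.

For recruitment, use about 100 nM far-red Halo ligand, exposing protein for 500 ms and RNA for 300 ms every 2 s for 5 min. Score an mRNA as positive after any colocalisation lasting at least 8 s. Use cells with more than 15 mRNAs and include a no-loop control. Expect roughly half to qualify.

For dwell, use about 1 nM ligand and 100 ms exposures every 0.3 s or faster. Drop the 8 s filter, bridge gaps minimally, and fit the on times, allowing for missed short events and truncated tracks.

If dwell barely changes with laser power, shortens with a weaker loop, and ends with the RNA still visible, you are seeing dissociation. The expected timing comes from one U2OS construct, so adjust after a pilot.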